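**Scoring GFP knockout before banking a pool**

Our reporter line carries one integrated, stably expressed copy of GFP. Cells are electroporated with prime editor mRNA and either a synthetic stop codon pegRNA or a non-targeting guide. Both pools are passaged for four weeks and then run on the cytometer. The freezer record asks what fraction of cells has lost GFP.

Dark cells arise when GFP is disrupted or its expression is lowered. While present, a targeted nickase can lower reporter protein without editing, inflating estimates from fresh transfections. After four weeks, the delivered RNA and editor are long gone, so ordinary scoring applies.

1. Gate on live single cells, because debris looks dark.
2. Set the negative gate with nonfluorescent parental cells, which define autofluorescence.
3. Record the GFP-negative percentage beside that of the non-targeting pool, which shows spontaneous loss. No nickase-only group is needed, because nothing is still targeting the gene.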